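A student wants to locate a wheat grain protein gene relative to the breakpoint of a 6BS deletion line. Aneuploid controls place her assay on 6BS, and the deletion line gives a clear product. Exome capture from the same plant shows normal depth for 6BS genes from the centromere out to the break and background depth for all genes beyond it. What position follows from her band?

Let x be the gene's distance from the centromere and b the breakpoint's. Breakage leaves the interval from 0 to b, plus any distal segment F that reattaches. A band therefore means that x is below b or lies within F.

When only banding is available, F may go unseen, and lines broken farther out are needed to separate these possibilities. Here, exome capture has checked genes along the whole arm and shows none retained beyond b. That leaves x below b, so she can call the gene proximal from this line alone.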